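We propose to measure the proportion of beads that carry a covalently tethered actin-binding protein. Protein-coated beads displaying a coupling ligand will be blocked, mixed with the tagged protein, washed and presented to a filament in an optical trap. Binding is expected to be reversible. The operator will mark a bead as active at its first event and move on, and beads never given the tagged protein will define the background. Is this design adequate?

An event is recorded whenever bead and filament become linked strongly enough to bear load, whatever holds the link to the bead. Covalent chemistry does not prevent adsorption, and blocked beads exposed to a fusion protein can bind once without ligand. Evidence for this is limited to a brief observation with ezrin on BSA-coated silica, so we will assess the risk for our materials through two amendments.

The principal amendment is a ligand-free preparation, incubated with the intact fusion and processed alongside the coupled beads. The proposed background sample measures only the stickiness of the blocked surface.

In addition, the operator will stay after each first event for approximately ten times the interval typical of repeating beads. About 50 to 100 beads per preparation will be examined before any exclusion.

Recurrent binding without ligand will prompt improved washing or blocking. Numerous isolated events found only with ligand will prompt checks for damage or slow rebinding. A silent control with few isolated events will justify the original scoring, with an upper limit on background. Where controls bind once and coupled beads recur, we will adopt a two-event minimum as an unvalidated working criterion and present both proportions.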